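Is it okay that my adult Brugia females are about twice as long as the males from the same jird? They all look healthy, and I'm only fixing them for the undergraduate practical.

Yes, that's completely normal. Adult Brugia females are typically about 4 to 5 cm long and males about 2 cm, and the females are noticeably thicker too, so go ahead and fix them.

Rinse them in saline or PBS, then drop them while still alive into 70% ethanol warmed to about 60°C in a water bath, away from flames. The heat helps them die extended instead of tightly coiled. Store them in 70% ethanol with 5% glycerol, which protects them if a vial dries out. For clearer internal detail, let the ethanol evaporate slowly over several days and mount them in glycerol.

The size difference makes a good teaching point, so put a male and a female side by side. Students can confirm the sexes from the male's coiled tail and spicules, and the microfilariae in the uteri of a gravid female.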